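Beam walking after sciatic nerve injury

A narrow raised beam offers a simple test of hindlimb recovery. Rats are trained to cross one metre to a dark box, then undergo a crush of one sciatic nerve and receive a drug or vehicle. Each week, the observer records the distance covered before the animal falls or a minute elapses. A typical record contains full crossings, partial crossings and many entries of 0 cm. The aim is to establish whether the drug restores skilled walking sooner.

A distance of zero can describe a rat that sets off and falls immediately or one that sits still. Training does not guarantee participation after surgery. If a fraction p sit out regardless of ability, scoring them as zero multiplies the expected group difference by (1 − p) and can greatly widen the scatter. Deleting all zeros, however, removes the worst walkers.

Participation must therefore be recorded separately from distance, under rules written before testing. Since the forelimbs are intact, an attempt might be defined as placing both forepaws on the beam and pulling forward. A blinded observer judges this first, with video for a second rater. An attempt that fails immediately scores 0 cm. A rat making no attempt is rested, checked for pain and retried twice, after which it is coded as refusing and its distance is left blank.

Average attempted trials only, and tabulate refusals by group and week. Impaired animals may be more reluctant, so also report the comparison with refusals set to zero. This definition of an attempt is unvalidated, and agreement between raters should be checked in a pilot.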